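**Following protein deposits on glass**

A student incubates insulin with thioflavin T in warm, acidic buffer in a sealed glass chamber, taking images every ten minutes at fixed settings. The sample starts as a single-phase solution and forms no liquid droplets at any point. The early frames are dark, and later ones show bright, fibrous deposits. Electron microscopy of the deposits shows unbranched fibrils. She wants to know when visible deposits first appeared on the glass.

Read the time directly from the images. Set a threshold above the background of the early frames, find the first frame with persistent deposits exceeding it, and repeat in independent chambers.

Brightness becomes an unreliable clock when protein first condenses into droplets, because these can glow before any amyloid exists and look unchanged as it forms. This insulin has no droplet phase, so the deposits emerge against a dark field and ordinary scoring answers the question. Report the onset of visible deposition as the interval between the last negative frame and the first positive one.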